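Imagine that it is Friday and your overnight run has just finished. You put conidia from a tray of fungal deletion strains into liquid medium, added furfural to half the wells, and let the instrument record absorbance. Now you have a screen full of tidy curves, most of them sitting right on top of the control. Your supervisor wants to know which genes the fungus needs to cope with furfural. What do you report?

You report that half the screen is done. Those wells probably told you mostly about spores waking up and making their first biomass. A mutant can pass that test and still be obviously sick on furfural agar. We have few examples and no proven mechanism, but you will never find such a mutant by retesting only your hits.

So on Monday you plate them all, in independent triplicate, with wild type and the same carbon source. In both formats you want no furfural, a moderate dose and a harsh one, calibrated on wild type. For Neurospora, harsh means around 60 mM, and nothing may move until late on the second day. Wait, then measure how fast the radius grows.

What fraction of its untreated speed does the mutant keep? Divide that by the fraction wild type keeps. Below one, suspect sensitivity.

Write down extension, lag, endpoint inhibition and early germination as separate numbers. A repeatable defect in any of them, beyond wild-type variation, earns that strain a complementation test.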